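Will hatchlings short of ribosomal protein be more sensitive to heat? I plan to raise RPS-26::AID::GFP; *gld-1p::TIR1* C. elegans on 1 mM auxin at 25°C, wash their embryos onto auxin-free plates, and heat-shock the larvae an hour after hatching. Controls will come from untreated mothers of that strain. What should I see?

Best answer: People will ask about auxin in the assay plates affecting heat tolerance, but yours contain none.

Look instead at the gap between where you act and where you measure. Removing something upstream doesn't ensure a shortage downstream, and without that shortage a negative result says nothing about its importance.

Your mothers' driver, *gld-1p*, produces no drop in hatchling RPS-26 even with lifelong 1 mM auxin. The explanation is unknown. You'd probably see equal survival and wrongly count it as evidence against your idea.

Pick the driver first and adjust auxin afterwards. Make *sun-1p::TIR1* homozygous, since it works in the germline and early embryo, and treat mothers with 250 µM for 24 hours from L4 at 25°C. Confirm roughly 12% less GFP per body area at hatching. That modest loss slows early growth, though whether it changes heat tolerance remains to be tested. Keep your early heat shock, as levels largely recover during L1.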